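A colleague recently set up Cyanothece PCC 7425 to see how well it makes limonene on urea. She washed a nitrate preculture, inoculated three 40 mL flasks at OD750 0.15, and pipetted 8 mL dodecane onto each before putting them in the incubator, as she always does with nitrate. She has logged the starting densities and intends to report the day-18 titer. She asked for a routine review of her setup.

This setup is likely to understate what urea can support. It assumes that solvent tolerance carries over between media, yet this strain handles dodecane well on nitrate and is inhibited by it when dilute on urea. The first few days probably offer little limonene to catch, while growth lost then reduces production through to harvest.

She should restart with triplicate flasks that grow for 72 hours before receiving their 8 mL. Alongside them, she needs triplicates with immediate dodecane and with none, plus the same three treatments on nitrate at 2 mM for every 1 mM urea.

Dividing each covered culture's growth by that of its solvent-free counterpart will distinguish harm from dodecane from weak growth on urea. She should then choose the timing by total limonene per culture volume, counting any removed in samples. Per-cell figures could mask the damage.

The three-day wait is thinly tested and may only lessen the inhibition. If growth still lags, she should try waiting longer or inoculating more densely.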